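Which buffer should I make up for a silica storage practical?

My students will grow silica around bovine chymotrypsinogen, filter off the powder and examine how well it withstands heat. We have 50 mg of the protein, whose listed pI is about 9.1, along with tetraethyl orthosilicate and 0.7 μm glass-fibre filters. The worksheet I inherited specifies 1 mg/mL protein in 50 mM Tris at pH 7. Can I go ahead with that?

Make up the 50 mM Tris at pH 7 as written. That buffer can fail to give filterable powder when the whole protein is acidic or near neutral, probably because it attracts anionic silica weakly. Yours has a pI around 9, so it is positively charged and suits the standard recipe. Add prehydrolysed tetraethyl orthosilicate at 1:50 and allow an hour. Rehearse with the usual 1 mL trial, confirming that little protein remains in the supernatant and wash, and then scale up for the class.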